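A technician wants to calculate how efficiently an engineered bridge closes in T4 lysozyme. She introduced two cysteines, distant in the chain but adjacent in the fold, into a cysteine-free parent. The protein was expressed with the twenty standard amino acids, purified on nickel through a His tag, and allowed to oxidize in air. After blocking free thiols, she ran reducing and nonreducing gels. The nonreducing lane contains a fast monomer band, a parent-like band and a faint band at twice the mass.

These bands arise because each chain has three main fates. It can close internally and migrate faster, stay open, or form a disulfide with another chain.

An additional complication arises when cysteine is paired with chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine. His tagging with nickel purification can then promote oligomers, and a site should be judged after tag-free ion exchange and incubation at pH 8.5. This lysozyme contains only standard amino acids, so it has no such electrophile, and the usual calculation applies to the existing preparation.

Within the stain's linear range, intensity is approximately proportional to protein mass. Every chain has essentially the same mass, so a band containing n chains has intensity kn, where k is a shared constant. Call the background-corrected fast, parent-like and dimer intensities F, P and D. There are F/k internally closed chains among (F + P + D)/k in total, which gives:

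Closed fraction = F / (F + P + D).

D needs no doubling because its intensity already counts both chains. Confirm the assignments by checking that reduction collapses all three bands to the parent position.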